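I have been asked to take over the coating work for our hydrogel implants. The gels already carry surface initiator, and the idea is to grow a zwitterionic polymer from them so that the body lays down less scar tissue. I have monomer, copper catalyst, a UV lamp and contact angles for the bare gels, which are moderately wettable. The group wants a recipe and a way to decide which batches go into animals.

My instinct is to grow plenty of polymer and pass whatever wets completely. But unrestricted growth can leave a rough layer micrometres thick, which can provoke far more fibrosis than bare gel. I need short chains, so I will add free, sacrificial initiator.

Chain length is roughly conversion × [monomer]/[free initiator]. For about ten units, I will use 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate in water, with 10 mM NaBr and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. I will pilot the catalyst loading, sparge with argon for at least 30 minutes, irradiate at 365 nm for 20 hours, wash thoroughly and check residual copper.

The contact angle should barely move, so proof of grafting must come from surface chemistry. My deciding test will be optical profilometry with identical settings for coated and bare gels. A passing batch is no rougher than bare, and a severalfold rise means remaking it with more free initiator.

Roughness is the likely culprit rather than a proven one, so I still need capsule measurements against uncoated controls.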